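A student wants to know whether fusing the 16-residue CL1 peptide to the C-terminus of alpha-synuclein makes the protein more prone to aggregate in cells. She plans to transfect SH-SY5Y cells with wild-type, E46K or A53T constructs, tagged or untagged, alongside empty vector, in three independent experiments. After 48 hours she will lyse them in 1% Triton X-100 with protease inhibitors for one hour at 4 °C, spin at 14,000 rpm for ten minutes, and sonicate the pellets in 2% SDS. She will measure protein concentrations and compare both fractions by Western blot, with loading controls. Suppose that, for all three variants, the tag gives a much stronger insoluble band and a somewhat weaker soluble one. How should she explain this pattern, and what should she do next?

CL1 is a hydrophobic degron, so she should first consider whether proteasomal degradation explains the pattern. It could account for some of the weaker soluble band, but degradation alone would not produce a much stronger insoluble one. Poorer transfection or weaker antibody binding would likewise reduce both bands.

The tag can also bind membranes, so the pellet might contain membrane-bound protein or material that clumped during lysis. However, an hour in 1% Triton dissolves most membranes, and lysis greatly dilutes the protein. Resistant membranes could contribute, but self-association driven by an exposed hydrophobic peptide is the likelier source of a large increase.

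She should therefore explain the result as CL1 shifting alpha-synuclein into a detergent-insoluble form, consistent with increased aggregation in wild-type and both mutants. It does not yet demonstrate amyloid fibrils or toxicity. The soluble loss need not match the insoluble gain visually, because loading equal protein overrepresents the smaller pellet fraction.

Next, she should quantify both fractions as cell equivalents alongside total lysate, then confirm inclusions in fixed cells by alpha-synuclein immunofluorescence. Thioflavin S and phospho-Ser129 staining would help show whether these resemble pathological aggregates. A GFP-CL1 control would indicate how much is a general property of the tag, and a cycloheximide chase would show whether turnover contributes to the soluble loss. Once inclusions are confirmed, she can test their relationship to cell viability.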